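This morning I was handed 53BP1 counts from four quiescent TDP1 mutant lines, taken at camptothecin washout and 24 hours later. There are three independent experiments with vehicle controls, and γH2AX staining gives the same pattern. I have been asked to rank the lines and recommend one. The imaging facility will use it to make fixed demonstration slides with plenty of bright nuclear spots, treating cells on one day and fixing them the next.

What will this ranking be taken to mean? If it were a claim about which mutant repairs worst, I would need a physical break assay on every line. Both markers can disappear in one genotype while its breaks remain, which can put repair mutants in the wrong order.

Here the facility wants visible spots on a slide, and visible spots are what was counted. I am making no inference from foci to broken DNA. A line with many unmarked breaks would still make a poor demonstration slide, so comets could not change my recommendation.

I will go ahead with the existing data. For each experiment, I will calculate mean foci per nucleus at 24 hours and check it against the vehicle control, so that treated and control slides look clearly different. Then I will order the lines and see whether the leader holds across all three repeats. If two are indistinguishable, I will pick the one with brighter, better-separated spots. I will label the table "53BP1 foci at 24 hours" and send it over.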